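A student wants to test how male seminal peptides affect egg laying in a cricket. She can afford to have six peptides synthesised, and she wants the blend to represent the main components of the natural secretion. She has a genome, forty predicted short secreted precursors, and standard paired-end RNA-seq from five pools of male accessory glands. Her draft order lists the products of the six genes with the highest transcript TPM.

**Why might this order waste her money?**

TPM includes reads from untranslated regions (UTRs). A gene with a deeply covered, long 3′ UTR can score highly while its small coding sequence (CDS) has few reads. She could buy a trace component and omit a major one, making the egg-laying assay unrepresentative. Length normalisation does not remove uneven coverage.

**How should she choose the six?**

She should make spliced genome alignments, verify the CDS boundaries, and compute depth as aligned bases between start and stop codons divided by CDS length. Overlapping mates count once, multimappers count fractionally, and inseparable paralogues form one group. Each gene's score is 1,000,000 × its depth ÷ the summed depths of all coding genes. The highest means across the five pools give her shortlist.

**What must she check before paying?**

She should view coverage for every gene on either shortlist, looking for reads across the mature peptide and dropping choices that owed their place to UTR reads. Mass spectrometry of the secretion is worthwhile, because evidence for this correction is limited and RNA cannot reveal translation, processing or peptide survival.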